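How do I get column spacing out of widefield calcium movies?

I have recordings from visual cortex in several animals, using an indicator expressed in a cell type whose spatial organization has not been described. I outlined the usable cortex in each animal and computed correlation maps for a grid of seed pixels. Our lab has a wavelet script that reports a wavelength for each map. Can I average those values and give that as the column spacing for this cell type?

Best answer: First find out what the script reports when there are no columns. It always picks a winning wavelength. A broadly correlated map, cropped to your outline, is a plateau whose edges can apparently drive the fit to a believable value. Similar outlines then give similar values across animals.

Fill each animal's outline with a constant correlation and fit it with identical settings. If the script subtracts the mean, that map vanishes, so substitute a smooth, nonperiodic decay with matched noise. You now have one real and one null wavelength per animal. Run a paired test across animals, and report both values with the confidence interval of their difference.

Also look for repeating patches, and plot correlation against distance using broadly filtered data. Columns should produce a dip and a rebound.

Call your average a column spacing only if patches repeat and the estimate departs from the null. Otherwise, write that spacing could not be established. Columns might still be hidden by widespread activity, or happen to share the null's wavelength.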